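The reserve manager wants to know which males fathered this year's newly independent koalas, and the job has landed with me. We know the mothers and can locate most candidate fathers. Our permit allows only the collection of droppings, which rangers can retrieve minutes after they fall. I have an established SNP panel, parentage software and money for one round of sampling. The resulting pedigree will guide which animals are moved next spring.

Faecal genotypes come from gut cells left on the outside of each pellet, so my pedigree depends on recovering those cells. Shaving frozen pellets could lose more than half the loci, and a true father might then be filtered out altogether. Washing before freezing should keep far more animals in the analysis.

I will issue roomy tubes containing 800 µL of CD1 lysis buffer for PowerFecal Pro. Rangers will add one fresh pellet, shake it without breaking it, then remove it. The shaking is essential, so we will fix its duration and force in a pilot. The liquid stays cold, goes to −20°C promptly and travels frozen. Within a month, I will feed it straight into the kit's first step.

Support for this approach is narrow, so the pilot must also confirm that duplicate pellets give matching genotypes. Wrong calls could exclude a real sire. Before assigning paternity, I will divide uncalled loci by panel loci for every animal and check how many candidate fathers pass.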